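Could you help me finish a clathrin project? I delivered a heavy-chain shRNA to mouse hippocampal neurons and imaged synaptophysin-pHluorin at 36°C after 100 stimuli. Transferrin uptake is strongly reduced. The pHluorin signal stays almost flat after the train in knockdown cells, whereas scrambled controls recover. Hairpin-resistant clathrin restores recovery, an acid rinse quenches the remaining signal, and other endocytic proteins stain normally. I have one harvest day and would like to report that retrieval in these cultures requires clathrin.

A hasty analysis would get the size of your effect wrong by fitting exponentials, since nearly flat traces give unreliable time constants. Your interpretation itself is sound.

A single harvest day causes trouble when retrieval looks normal and someone declares it clathrin independent. About a quarter of the protein can support retrieval after transferrin uptake has largely failed, whereas about an eighth cannot, even at physiological temperature. That situation calls for plotting both processes against measured residual clathrin. Your retrieval has already stalled, so the knockdown was deep enough and you need no depletion series for this claim.

Go ahead with the ordinary comparison. Convert traces to (F − baseline)/(peak − baseline), measure initial slopes in percent per second, and compare scrambled, knockdown and rescue groups. Include the acid rinse and the staining controls.

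Report a clathrin requirement under your conditions, without assigning the failed step or making claims about ultrafast endocytosis. Rescue cannot exclude every indirect effect. Other groups have obtained mixed results, so confirm that yours holds across independent cultures.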